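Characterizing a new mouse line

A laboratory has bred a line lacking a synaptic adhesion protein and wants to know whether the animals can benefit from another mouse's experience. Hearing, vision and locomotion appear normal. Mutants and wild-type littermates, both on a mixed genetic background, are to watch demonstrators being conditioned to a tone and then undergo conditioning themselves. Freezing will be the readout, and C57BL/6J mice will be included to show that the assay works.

All observers should live with familiar cagemates before and between sessions. Social phenotyping often begins with a day of isolation to encourage interest in other mice. Borrowing that habit here weakens later fear acquisition in C57BL/6J observers, undermining the positive control. If the new line is also sensitive, a housing effect could be mistaken for an inherited deficit.

Establish groups of about four, separate from demonstrators, two to four weeks ahead, using compatible same-sex groups for adults. Move them intact to clean cages 24 hours before starting. Prime each observer with five minutes in the chamber and a single unsignaled shock (0.5 mA, two seconds). Next, let it witness two demonstrators receiving ten 30-second tones that end with a shock, one every 120 seconds. Animals awaiting their turn remain in another room, as distress calls can support learning.

Observers spend the night in their original groups and watch again the following day. Only then are they held singly in clean cages, for about 15 minutes, before five tone-only trials and five pairings.

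Percent freezing equals 100 times immobile seconds over scored seconds. The window is 30 seconds for a tone alone and 28 preshock seconds for a pairing. The first six trials precede any paired shock and measure socially acquired fear, while the last four measure direct acquisition. Each genotype needs equally housed and primed controls whose demonstrators receive only tones, and an unpaired group to reveal nonassociative freezing. Pilot the shock level to avoid a ceiling.

Support for the housing effect is narrow, coming from young animals in mixed-sex, mixed-strain cages, and its mechanism is unknown. It is also not universal, since BALB/cJ mice gain little freezing from observation and appear unaffected by housing. For an unfamiliar background, first cross grouped or single housing with observation or control exposure, and test the interaction.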